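When you use results from one circadian reporter line to choose doses or predict period changes in another, the size of the effect may not carry over. This happens in mouse suprachiasmatic nucleus (SCN) slices with intact clocks when virally delivered CRY1::EGFP, under the constitutive Syn1 promoter, is switched on with alkyne-lysine. At 1 mM, PER2::Luc slices behave like vehicle controls, while pCry1-Luc slices lengthen their period by about an hour. At 10 mM, PER2::Luc slices lengthen by a little over an hour and pCry1-Luc slices by about two, though sometimes by only one and a half. Planning from PER2::Luc alone would lead you to drop a dose that works in pCry1-Luc.

The reporter is a possible reason for the difference, but not an established one. PER2::Luc fuses luciferase to a binding partner of CRY1, whereas pCry1-Luc leaves PER2 native, so one possible explanation is that the fusion alters their interaction. Alternatively, the slices may make different amounts of CRY1 at the same dose, for example through different virus batches, or the lines may differ in genetic background.

Whichever is right, keep the apparently inactive dose when you change lines. For 1 mM in pCry1-Luc, power for an effect somewhat under an hour. Before borrowing an effect size, pilot both lines side by side with one virus batch at vehicle, 1 mM and 10 mM. Allow extra slices at 10 mM, where some pCry1-Luc rhythms damp too much to give a period. Measure each slice's period change, and its CRY1::EGFP signal at a fixed time after induction, because the signal rises for days.

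A gap at matched signal means the lines differ in sensitivity and need separate calibration, although it does not single out the fusion. If the gap disappears only at matched signal, calibrate each line's dose by expression. If it disappears at equal doses in a pilot precise enough to detect it, batch or cohort differences are the likelier cause and no correction is needed.

These sizes apply to constitutive CRY1 induction in SCN slices from these two lines. Don't assume that the size or direction of the gap carries over to other perturbations, tissues, or pairs of fusion and transcriptional reporters.

Borrowing the qualitative result is still right, as both lines show reversible period lengthening with added CRY1. Comparing treatment with vehicle within one line also needs no correction, provided you report the effect as belonging to that line. But when your plan depends on the size of the effect or the lowest effective dose, keep the low dose and measure the response in the line you will use.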